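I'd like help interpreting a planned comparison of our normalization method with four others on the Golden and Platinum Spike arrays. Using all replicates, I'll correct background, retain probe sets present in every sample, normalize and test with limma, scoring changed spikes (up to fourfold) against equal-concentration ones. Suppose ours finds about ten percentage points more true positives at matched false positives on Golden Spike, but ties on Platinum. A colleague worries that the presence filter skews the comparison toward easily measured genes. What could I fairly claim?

The presence filter does favour well-measured transcripts, and it can remove weak spikes detectable in only one condition. But if all five methods are scored on the same retained list, it mainly limits the scope of your claim. To reverse a ten-point lead, the excluded spikes would have to be numerous and strongly favour your competitors, which nothing here suggests.

The composition of the samples matters more. In Golden Spike, roughly a third of the spiked transcripts change, all upward, whereas Platinum roughly balances increases and decreases. Normalization that assumes similar distributions will shrink Golden's true changes and push its unchanged spikes downward. That could easily account for ten points, so your pattern suggests better tolerance of one-sided change.

However, the extra labelled RNA also does something besides supplying true positives. Golden's control sample was made up to equal mass with unlabelled poly(C), which cannot replace the fluorescence from cross-hybridizing labelled RNA. Nonspecific background therefore differs with condition, and equal-concentration spikes need not give equal signals. Background correction and filtering reduce this, but an intensity-dependent offset can remain, and technical replicates share it. Even a residual of 10% would matter beside the smallest, 1.2-fold changes. Your method could thus earn part of its lead by removing this artefact. Platinum cannot separate the explanations, because balancing the changes also balances the labelled RNA.

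You could fairly claim that, among consistently detected probe sets, your method gives about ten points more sensitivity at the stated false-positive level on Golden Spike and comparable performance on Platinum. Robustness to unbalanced change is the likeliest explanation, but general superiority on biological samples does not follow. Plot the unchanged spikes' log ratios against intensity for each method: correcting a shift that extends to bright probe sets supports that explanation, while gains confined to dim ones point towards background.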